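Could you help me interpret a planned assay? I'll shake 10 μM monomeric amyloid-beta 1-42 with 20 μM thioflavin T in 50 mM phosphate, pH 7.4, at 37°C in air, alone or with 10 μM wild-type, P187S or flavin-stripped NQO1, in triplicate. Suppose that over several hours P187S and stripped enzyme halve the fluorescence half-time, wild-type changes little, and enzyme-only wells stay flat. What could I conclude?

The obvious reading is that P187S and flavin-stripped NQO1 accelerate amyloid-beta fibril formation, while the flavin-loaded wild-type enzyme has little effect. That fits the protein's behaviour, because P187S binds FAD poorly, and both the mutation and flavin removal leave NQO1 less stable and more flexible.

Could shaking in air instead oxidise the enzyme and create aggregates that act as seeds? For that to explain the result, substantial oxidation would have to occur early enough to shorten a reaction lasting only hours. Dissolved oxygen alone oxidises proteins slowly at pH 7.4 and 37°C, and you have added no peroxide, redox-active metal or NAD(P)H to drive flavin cycling. NQO1 also has no oxygen-sensitive metal centre. Wild-type enzyme gets the same exposure without accelerating the reaction, and the flat enzyme-only wells show that NQO1 is not generating the thioflavin signal by itself. Those wells would miss aggregates that do not bind the dye, but any tendency of the two unstable forms to unfold or cluster at 37°C would be part of the property you are testing.

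Air oxidation is therefore an unlikely explanation, and the straightforward reading holds. With consistent triplicates, you could conclude that, at equimolar concentration in vitro, P187S and flavin-stripped NQO1 promote amyloid-beta 1-42 aggregation, halving its half-time. Their shared behaviour points to loss of flavin-dependent stability as the cause, although half-times alone will not identify which step of aggregation speeds up.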